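A dark patch on a membrane marks where Pichia yeast has secreted a protein. Withhold methanol, which switches the gene on, and a strong producer can stain just as darkly. Probably the switch leaks, protein collects and the stain saturates. Whenever you collect product over time, a trickle can spoil your negative control.

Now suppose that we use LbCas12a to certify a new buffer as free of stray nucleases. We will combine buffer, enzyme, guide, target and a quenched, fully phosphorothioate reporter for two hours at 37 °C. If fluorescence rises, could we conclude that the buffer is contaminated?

Notice that we are counting on something being completely shut down. Our modified backbone is the yeast's switch, and the well, collecting fluorescent fragments, is the membrane. Slow cutting by Cas12a itself could make us condemn clean buffer.

And activated LbCas12a can indeed cut fully phosphorothioate reporters, as it can 2′-O-methyl ones. Not every laboratory finds the same, so check by leaving out the target. A rise that disappears implicates Cas12a. For a strand that withstands it, order locked nucleic acid at every position, because partial substitution only slows or steers the cuts, and verify that it stays dark beyond two hours. That strand may resist contaminants too, so hunt for those with plain DNA and no Cas12a.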